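Laboratory lines are never blank backgrounds, and their weaknesses can end up in our conclusions.

Take Vgat-FlpO mice, engineered so that inhibitory neurons can be targeted. After surgery they can have seizures even when no neurons are deliberately killed, possibly because the insertion weakens inhibition. Kill those neurons, compare with noncarriers, and you overstate what the loss did.

Or take an inbred fly stock whose eggs often arrest very early. Use it as the sole control for a mutation that harms embryos later, and similar hatch rates conceal a real defect. In each case, the trusted stock supplies some of the failure.

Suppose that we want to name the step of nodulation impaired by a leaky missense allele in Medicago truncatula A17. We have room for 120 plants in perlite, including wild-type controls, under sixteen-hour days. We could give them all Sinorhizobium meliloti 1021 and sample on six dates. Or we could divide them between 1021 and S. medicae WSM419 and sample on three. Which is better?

The first design ties every observation to one standard stock, and 1021 is known to serve A17 less well. As with the mice, the damage may be inflated. As with the flies, an early failure may cover a later one, so that we put the gene at the wrong step. But those stocks betray themselves in controls, whereas our wild type may look perfectly punctual.

So choose the second design. A weak allele's apparent stage of failure can shift with its rhizobial partner, though nobody knows why or how commonly. Match the inoculum densities, and count primordia, white nodules and pink nodules near days 4, 10 and 18. Test whether the gap between genotypes changes with strain, and assign a stage only where the defect persists with highly compatible WSM419 too.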